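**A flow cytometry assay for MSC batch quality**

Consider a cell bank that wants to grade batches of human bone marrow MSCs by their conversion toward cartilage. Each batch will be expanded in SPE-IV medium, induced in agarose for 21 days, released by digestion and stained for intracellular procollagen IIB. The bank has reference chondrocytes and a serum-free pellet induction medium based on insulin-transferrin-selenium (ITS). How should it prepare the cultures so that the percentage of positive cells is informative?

The assay depends first on having living cells to analyze. SPE-IV-expanded marrow MSCs differentiate as pellets in serum-free ITS chondrogenic medium, but that medium fails to keep them alive in agarose. Chondrocytes appear to survive there, so a healthy reference could lead the bank to blame a sound MSC batch. Include 5% SPE-IV from the moment of embedding. It maintains good viability at day 10 while permitting differentiation.

Why do the cells die without it? The cause is unknown. They may suffer from losing cell contact and anchorage, or from the stress of embedding combined with sudden removal of their expansion medium. The decision to supplement does not depend on either explanation being right.

Prepare each batch as follows.

1. Make the induction medium from high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
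2. Suspend first-passage cells at 9 million per mL in 2% low-melting agarose. Cast 100 µL disks, including spares for imaging, and place them directly in this medium.
3. Replace the medium daily for three days and then every two to four days until day 21, always with SPE-IV present.
4. Examine intact spare disks by live/dead staining on day 10 and at harvest.
5. Digest the assay disks, label with a fixable viability dye, then fix, permeabilize and stain for procollagen IIB.

Expect most of the live recovered cells to contain this cartilage-specific marker. When deciding how many disks to digest, allow for about half of the released cells being dead. That loss could come from the release procedure or from death late in culture, so the cytometer's dead fraction should not be used to grade survival. Score conversion within the live-cell gate, and take each batch's survival score from its intact disks.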